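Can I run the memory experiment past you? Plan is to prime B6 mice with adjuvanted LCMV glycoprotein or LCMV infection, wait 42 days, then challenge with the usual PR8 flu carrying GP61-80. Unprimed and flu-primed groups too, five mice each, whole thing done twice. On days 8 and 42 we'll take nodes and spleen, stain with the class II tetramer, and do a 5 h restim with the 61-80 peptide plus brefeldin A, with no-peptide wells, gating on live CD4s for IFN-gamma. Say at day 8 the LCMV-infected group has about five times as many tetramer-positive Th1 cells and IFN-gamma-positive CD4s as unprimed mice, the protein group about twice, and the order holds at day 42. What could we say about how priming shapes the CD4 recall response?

A GP61-80-specific memory cell has had six weeks to settle after priming, by which time an acute LCMV infection has long cleared. After challenge, it meets its peptide in the draining node, divides and resumes much of its earlier programme. LCMV infection favours a Th1 programme, whereas adjuvanted protein generally leaves fewer, less polarised cells.

At harvest, the cell is dissociated, chilled and then warmed with peptide and antigen-presenting cells. It starts making IFN-gamma within an hour or two, and brefeldin A traps the product. Could the culture create the Th1 difference? Five hours is too short for meaningful expansion or fresh polarisation, and no-peptide wells reveal any secretion carried over from the infection. Stimulation does lower surface TCR, so tetramer staining belongs on an unstimulated aliquot, where it provides an independent count.

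The cell might also leave for the lung before sampling. Erasing a fivefold difference would require very unequal migration between groups, and Th1 effectors are, if anything, the more likely to leave. Persistence of the ranking at day 42 further argues against a passing difference in trafficking.

The result would therefore support the conclusion that both kinds of priming enlarge the Th1 response to influenza challenge in lymphoid tissue, with LCMV infection giving the larger effect and the advantage lasting into secondary memory. The counts combine starting memory numbers, expansion and polarisation. The Th1 fraction among tetramer-positive cells would show whether priming also skewed their fate, while a pre-challenge count would be needed to claim greater expansion per cell.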